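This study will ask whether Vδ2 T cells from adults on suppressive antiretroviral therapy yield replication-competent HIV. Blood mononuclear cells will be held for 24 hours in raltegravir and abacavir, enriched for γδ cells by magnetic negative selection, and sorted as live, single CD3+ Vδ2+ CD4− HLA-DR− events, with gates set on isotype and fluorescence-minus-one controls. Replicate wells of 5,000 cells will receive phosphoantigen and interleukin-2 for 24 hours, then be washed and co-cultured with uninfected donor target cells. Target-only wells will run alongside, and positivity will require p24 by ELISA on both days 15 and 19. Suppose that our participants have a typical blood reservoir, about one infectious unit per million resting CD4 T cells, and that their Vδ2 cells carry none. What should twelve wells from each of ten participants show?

Let's follow a latently infected αβ CD4 cell through the day, since it is the obvious way for virus to appear in a Vδ2 well. It first spends 24 hours in raltegravir and abacavir. These block new infection but leave its integrated provirus intact, so it reaches purification still capable of producing virus. It must then escape the magnet, appear Vδ2-positive and CD4-negative, and pass the singlet gate, or slip into a sorted droplet by accident. An actively infected cell can lower its surface CD4, but such cells are rare on therapy, and that would not give it a Vδ2 receptor.

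Suppose it gets through. It cannot recognise phosphoantigen, although cytokines from its activated neighbours and later contact with donor cells might wake it. The drugs have been washed away, so we should generously assume that it reactivates as well as it would in a standard outgrowth assay and that its virus spreads.

How many such cells do we have? Twelve wells of 5,000 from ten people make 600,000 sorted cells. Even 1% CD4 contamination, which would be poor for this purification, gives 6,000 CD4 cells. At one infectious unit per million, we expect about 0.006 positive wells in the entire study. Even if every sorted cell were a resting CD4 cell, we would expect only 0.6. Carryover is far too small to matter.

Could the ELISA mislead us instead? Any stray virion is diluted through sorting and washing, and must establish a spreading infection to give p24 on both days 15 and 19. An isolated borderline reading fails that rule, and the target-only wells check for background and contaminated targets.

We should therefore expect all 120 wells to be negative, along with the target-only controls. Several confirmed positive wells would be very hard to explain by ordinary CD4 carryover and would challenge our assumption that Vδ2 cells carry no virus.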